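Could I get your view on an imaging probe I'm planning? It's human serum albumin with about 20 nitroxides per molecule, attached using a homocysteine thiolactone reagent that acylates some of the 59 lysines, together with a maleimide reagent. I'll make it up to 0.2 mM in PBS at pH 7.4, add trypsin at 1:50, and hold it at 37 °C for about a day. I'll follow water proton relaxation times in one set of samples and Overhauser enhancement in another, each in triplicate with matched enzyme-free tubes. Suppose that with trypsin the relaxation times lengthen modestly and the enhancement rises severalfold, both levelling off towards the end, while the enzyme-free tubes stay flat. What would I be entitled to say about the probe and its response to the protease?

The first thing I notice is that you're labelling lysines, and trypsin won't cut after an acylated lysine. Could the probe be protected from digestion? Twenty labels would leave roughly 39 of the 59 lysines free, and albumin also has about two dozen arginines that this chemistry leaves alone. That is around 60 potential sites. Some will be buried or hindered, but a day at 37 °C with 1:50 trypsin is a generous exposure, and you only need enough cuts to loosen the structure. Blocked sites would also suppress the response, so they couldn't explain the change you describe.

Next, do the two readouts fit together? On intact albumin, the nitroxides move slowly and some are close enough to interact. Slow motion makes them more effective at relaxing water protons, while their broad EPR lines are hard to saturate, which limits Overhauser enhancement. Cleavage gives more mobile, better separated labels. Relaxivity should fall, lengthening the relaxation times, and the lines should narrow, making saturation easier and raising the enhancement. A modest change in the first and a severalfold change in the second is quite reasonable.

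Simple loss of radicals would lengthen relaxation times too, but it would be a poor explanation for a severalfold gain in enhancement. The flat enzyme-free tubes show that incubation alone doesn't produce either change. I'd read the plateau as the response reaching its limit under these conditions, which needn't mean every site has been cut.

So you can say that the probe gives stable signals in PBS at 37 °C for about a day and responds to trypsin as expected for proteolysis freeing up the nitroxides. It works in vitro as a protease-activated Overhauser probe, with a severalfold signal increase accompanied by a modest fall in relaxivity.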